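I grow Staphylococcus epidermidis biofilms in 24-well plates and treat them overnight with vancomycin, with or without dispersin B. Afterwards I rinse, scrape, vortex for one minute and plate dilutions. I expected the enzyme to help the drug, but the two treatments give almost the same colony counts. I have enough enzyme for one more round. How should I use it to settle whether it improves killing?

Most people would first add replicates, but that only measures the same bias more precisely. A clump that survives vortexing makes one colony. If the enzyme splits it, the same survivors make several, which can cancel out extra killing.

Spend the enzyme on four arms: vehicle (V), enzyme alone (E), vancomycin (A) and both (C). Count the treatment fluid and rinses too. In mean log10 counts, a positive E − V suggests dispersal, although zero does not exclude it. Estimate (C − A) − (E − V) with its confidence interval. A negative value supports enhanced killing, provided dispersal inflates counts similarly with and without the drug.

Above all, look at the suspensions you plate. If clumping differs, wash out the vancomycin and mildly sonicate half of every sample. This step needs validating, so find a setting where counts plateau and an already dispersed culture loses no viability, then confirm that particle sizes match.

Equal counts at that point mean no detectable extra killing. Until then, say only that recoverable CFU were similar and that disaggregation could have masked killing.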